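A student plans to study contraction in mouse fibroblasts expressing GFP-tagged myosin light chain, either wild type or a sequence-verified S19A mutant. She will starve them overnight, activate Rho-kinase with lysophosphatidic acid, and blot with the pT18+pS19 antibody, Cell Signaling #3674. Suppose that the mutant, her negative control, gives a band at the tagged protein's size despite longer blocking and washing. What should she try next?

The control depends on a reagent staying selective in an altered sample. Yet alteration can supply targets that were scarce when selectivity was judged, and washing cannot be relied on to remove real binding. In brown fat from chilled mice, the macrophage marker F4/80 really does stain dendritic cells, which probably explain most apparent macrophage division.

The candidate here is light chain phosphorylated solely at T18, a site that Rho-kinase can still use. Its signal could be mistaken for di-phosphorylation or a faulty construct. In porcine endothelial cells, this antibody gives blot bands for wild type and S19A, but not T18A or T18A/S19A, despite appearing strictly specific in native lysates and immunofluorescence. In fibroblasts, that pattern is a suspicion to test.

She should run all four identically tagged constructs, with and without stimulation, on Phos-tag gels, starting from 30 μM Phos-tag and 60 μM MnCl2. Parallel blots should be probed for total light chain, pS19 and pT18+pS19. If the explanation holds, the S19A signal will migrate with one phosphate and fail to react with the pS19 antibody. The double mutant should give no phospho-specific signal, and can then become her negative control.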